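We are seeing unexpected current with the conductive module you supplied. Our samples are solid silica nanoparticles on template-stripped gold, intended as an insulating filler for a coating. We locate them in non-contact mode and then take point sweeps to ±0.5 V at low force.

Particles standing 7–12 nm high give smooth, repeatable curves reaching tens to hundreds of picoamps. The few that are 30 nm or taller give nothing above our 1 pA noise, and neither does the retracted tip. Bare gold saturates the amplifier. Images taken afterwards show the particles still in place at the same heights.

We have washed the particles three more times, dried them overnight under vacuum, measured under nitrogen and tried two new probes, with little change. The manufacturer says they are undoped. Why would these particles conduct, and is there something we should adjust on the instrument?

The silica is probably not conducting, and the instrument probably needs no adjustment. My best bet is leakage between tip and gold, which can persist up to about 20 nm, far beyond tunnelling range, even with dry samples and repeatable curves. Taller particles hold the tip clear. Your controls argue against moisture, residue or an electronics fault.

The mechanism is uncertain and some setups leak far less, so check yours. Measure known insulating and gold particles spanning 5 to 50 nm under the same conditions, and plot slope near zero bias against contact height. Interpret your silica only above the height where the insulator falls to noise while gold stays high. Current below that establishes neither conduction nor insulation.

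Also record force and current together during approach. Current appearing only near gold level means the tip is slipping off, so correct for drift just before each sweep and try a sharper probe. A solvent-only blank will show whether the small features could be gold asperities.

For qualifying the filler, measure leakage through the finished coating.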